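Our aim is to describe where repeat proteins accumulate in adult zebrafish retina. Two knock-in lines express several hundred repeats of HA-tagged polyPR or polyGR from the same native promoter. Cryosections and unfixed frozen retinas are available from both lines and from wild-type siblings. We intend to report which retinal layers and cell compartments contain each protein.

Long polyPR made from an endogenous promoter can be present in tissue yet give no signal with either tag or repeat antibodies. Neither clear staining of matched polyGR nor the nuclear signal of short, overexpressed polyPR guarantees detection. The evidence is confined to mice and the cause is unresolved, so we will check our fish in this order.

1. We will amplify shared transcript sequence from an upstream exon junction to HA. Relative expression will be 2^(−ΔΔCt), normalized to a housekeeping gene and then to polyGR fish.
2. As the decisive protein test, we will homogenize unfixed retinas in RIPA plus 2% SDS, sonicate, and centrifuge at 13,000g for 20 minutes at room temperature. Supernatants will undergo electrochemiluminescence sandwich assays, with siblings setting background and the opposite line testing specificity.
3. We will try both stains, using polyGR retina as the HA control and, if available, tissue with known polyPR aggregates as the PR control.

Layers and compartments will be scored only above wild-type background. Otherwise, negative images will accompany the molecular results, and lysate-positive fish will be classed as expressing, with location undetermined.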